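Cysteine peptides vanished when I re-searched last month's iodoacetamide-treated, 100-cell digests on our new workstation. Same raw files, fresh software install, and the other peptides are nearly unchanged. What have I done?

Most likely, the fresh install is searching without carbamidomethylation of cysteine. Your iodoacetamide added 57.0215 Da to each alkylated cysteine, so those peptides no longer match their calculated masses, while everything else still does.

Set Carbamidomethyl (C) as a fixed modification and re-search one file. For DIA with a predicted library, regenerate the library with that setting too, or the incorrect masses may carry over.

If it is already selected, check whether the mass has been applied twice, for example through both a built-in option and a custom entry. Then look for a different fixed cysteine modification inherited from a template, or a custom definition that didn't come across from the old machine. If the peptides appear in the native search output but not in your final table, a downstream script is probably tripping over a changed modification name.

The quickest way to settle it is to compare last month's log or parameter file with the new one. If they agree, run one file with the old software version, FASTA and library. The cysteine peptide count should return to about last month's value, and nothing needs reacquiring.

Once it does, reprocess the whole set together and save the parameter file and version number beside the raw data, since other defaults may have changed too.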